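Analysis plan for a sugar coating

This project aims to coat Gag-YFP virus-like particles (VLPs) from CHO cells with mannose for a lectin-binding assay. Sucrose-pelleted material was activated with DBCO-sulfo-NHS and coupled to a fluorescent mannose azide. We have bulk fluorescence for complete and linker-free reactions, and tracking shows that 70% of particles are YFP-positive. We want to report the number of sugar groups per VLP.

The 30% of particles lacking YFP are probably extracellular vesicles, and they could hold nearly all the sugar. Such skewed amine labelling occurs in HEK293 material, but CHO material needs its own check. We will therefore measure labels per vesicle, E, using mock transfections matched for culture history, vesicle concentration and coupling conditions. With M as the mixture's blank-corrected labels per particle, sugars per VLP equal (M − 0.3E)/0.7, assuming comparable vesicles. We will claim coating only if this exceeds its propagated uncertainty and imaging places the label on YFP-positive particles.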